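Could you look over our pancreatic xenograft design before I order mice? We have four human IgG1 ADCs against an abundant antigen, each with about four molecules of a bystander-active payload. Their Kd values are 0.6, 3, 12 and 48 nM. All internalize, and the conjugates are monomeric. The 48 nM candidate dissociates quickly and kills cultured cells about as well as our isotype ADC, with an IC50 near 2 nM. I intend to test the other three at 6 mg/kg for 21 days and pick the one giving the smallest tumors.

Put the 48 nM candidate back in, add lower doses, and extend the follow-up.

First, confirm that all four bind cells specifically after conjugation, titrating well beyond Kd. With your uptake and quality data, that qualifies them. Matching the isotype is uninformative here, because C/(C + Kd) gives only 4% occupancy at 2 nM, neglecting avidity. That same loose binding may make it your strongest performer by reducing trapping around vessels and clearance through the target.

Next, test all four and the loading-matched isotype at equimolar doses of roughly 6, 2 and 0.7 mg/kg, provided the top dose is tolerated. Go lower if they remain tied. If mice are limited, omit a middle affinity while preserving epitope diversity.

Continue to days 42–49, since day 21 may precede relapse. Stain satellite tumors for human IgG at 24–72 hours, and measure circulating antibody through at least day 21, as clearance differences can be invisible in week one.

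Finally, pick on sustained low-dose control and tolerability. Evidence favoring moderate binders is slim and the benefit varies with payload, so let this comparison decide.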